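An error bar knows nothing about a choice that all its replicates share. I've been reading about dating lineages from DNA with one distant fossil. Resampling the alignment gives a tight age interval, but assembling, aligning or filtering the sequences differently can move the age far outside it. Every resample inherited the same preparation.

Then there are motor-coated beads held against a microtubule. A bead can pull one way repeatedly, then reverse after being lifted and allowed to tumble. Probably the same few motors faced the track throughout the first placement. Both measurements look steady until the setup is redone.

Now for my own job.

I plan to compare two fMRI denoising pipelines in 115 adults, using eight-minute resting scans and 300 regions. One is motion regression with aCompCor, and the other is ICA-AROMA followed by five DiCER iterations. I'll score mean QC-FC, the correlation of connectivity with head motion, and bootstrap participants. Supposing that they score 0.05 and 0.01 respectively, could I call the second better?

All my resamples would descend from one pass through a procedure with a random start, so they would conceal any uncertainty that the start contributes. The ICA decompositions are my alignment, or my bead placement. Another start removes different components and hands DiCER different residuals. The score of 0.01 could be high or low, and I might name a winner by luck. I needn't switch methods as the tree daters do, since restarting is enough to expose this.

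The analogies can't tell me whether 115 people would wash the effect out. It is a known property of ICA-AROMA that its randomness survives in cohorts of about this size, and that DiCER enlarges it. Scores can wander some 0.06 either side of zero, which would swallow my gap.

I'll therefore run about ten differently seeded repetitions, check that the decompositions differ, and carry each separately through every later step. The aCompCor pipeline is deterministic and needs one run. I'll report the mean and range, and if 0.05 lies within that range, I'll say that the ranking depends on the run.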